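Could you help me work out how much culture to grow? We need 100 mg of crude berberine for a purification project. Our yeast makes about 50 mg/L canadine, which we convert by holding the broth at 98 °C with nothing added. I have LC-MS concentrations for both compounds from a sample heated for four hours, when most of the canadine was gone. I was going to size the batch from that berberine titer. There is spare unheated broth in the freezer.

The usual calculation divides your target by the four-hour titer, but that could have you growing several times too much culture. Canadine disappears long before berberine finishes forming, probably because partly oxidized intermediates react slowly. Continuing to 36 hours can give about four times as much product.

Find the final titer first. Measure canadine (S0) and berberine (P0) in your spare broth. Heat replicate capped aliquots with equal headspace at 98 °C, removing sets at 4, 12, 24, 36 and 48 hours. Accept the berberine concentration P as final when samples many hours apart agree within replicate error, and keep going if they do not.

Divide 100 mg by that titer in mg/L to get liters, then allow for handling losses. For forecasting other batches, calculate net yield as (P − P0)/S0 in molar units, so that heating gets no credit for berberine already there. Avoid borrowing a yield, since anything from about a third to 80% is plausible. Repeat the time course in your production vessel before committing to the volume.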